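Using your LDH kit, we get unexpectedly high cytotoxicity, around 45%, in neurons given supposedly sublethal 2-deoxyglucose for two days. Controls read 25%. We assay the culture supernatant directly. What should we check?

Check the medium background and the maximum-release control first, because 25% in untreated neurons suggests an inflated baseline. The extra 20 points with 2-deoxyglucose could still be real death, and a blank correction won't remove that difference.

Serum contains LDH, and phenol red can add absorbance, so subtract a blank of complete medium incubated without cells for the same two days. Include cell-free medium with 2DG too. LDH also accumulates from cells that died before treatment, so sample at time zero, or start with a gentle partial medium change. Avoid complete changes, which can themselves kill mature neurons.

Next, check the denominator. Incomplete lysis or a saturated maximum reading inflates every percentage. Lyse wells from each condition with the kit's lysis buffer or about 1% Triton X-100, confirm lysis under the microscope, and dilute into the linear range. Express release relative to that condition's own total LDH, since two days of treatment can change cell content. Spin supernatants at about 250 g for five minutes to remove floating cells, avoid bubbles and edge wells, and assay them fresh.

If the difference persists, the dose probably isn't sublethal in your conditions. 2DG competes with glucose, so a dose tolerated in 25 mM glucose can kill in low-glucose or depleted medium. This can happen even if you scaled 2DG down to keep the same ratio and the neurons tolerate that glucose level alone. The threshold is uncertain, so if your glucose is low, compare your mixture with 10 mM glucose plus 20 mM 2DG. Over two days 2DG also disrupts glycosylation and causes ER stress. Measure glucose in the spent medium and run a dose series at 24 and 48 hours, with a mannitol control if you use tens of millimolar. Rescue by about 1 mM mannose would point towards glycosylation.

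The quickest way to decide is to stain sister wells with calcein AM and propidium iodide. Healthy cells despite high LDH indicate an assay problem, which you can check by spiking the LDH positive control into medium with and without 2DG. Fewer live neurons mean real toxicity, so raise the glucose if it is low, lower the 2DG alone or shorten the exposure, then confirm that glycolysis is still inhibited.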